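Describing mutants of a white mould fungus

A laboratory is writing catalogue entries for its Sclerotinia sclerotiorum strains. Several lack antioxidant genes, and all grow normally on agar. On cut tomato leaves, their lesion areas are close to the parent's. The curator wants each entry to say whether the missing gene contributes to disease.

Entering "not required" could mislabel a useful mutant. In the related Botrytis, detached tomato can hide antioxidant defects, even in ap1, once thought dispensable. Whether Sclerotinia behaves likewise needs a pilot. Inoculate all strains concurrently on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Scale lesions to the parent within host and run, and test strain × host, allowing for run and plant. Catalogue effects by host. Then calculate (mutant/parent on burst-impaired Arabidopsis) / (mutant/parent on normal Arabidopsis). A confidence interval above one supports a role in withstanding host oxidants.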